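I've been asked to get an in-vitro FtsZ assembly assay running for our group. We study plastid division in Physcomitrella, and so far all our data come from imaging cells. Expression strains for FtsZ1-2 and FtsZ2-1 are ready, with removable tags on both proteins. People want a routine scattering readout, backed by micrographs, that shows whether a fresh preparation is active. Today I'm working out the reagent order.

Ordinarily I'd copy Arabidopsis conditions or approximate the stroma, but that is a poor start for proteins that aggregate at neutral pH, as these two do. I couldn't rescue them with more KCl either, because that precipitates them. I might get a large signal from useless material.

So I need glycine, and KOH to adjust it, since sodium would inhibit them. My assay mix will be 37.5 mM glycine at pH 10 with 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. The alkaline handling has to begin when I open the cells, for which I'll use 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol. I also need GDP, at 0.5 mM, while the tags come off.

Each activity check will use 7.5 µM protein and 5 mM GTP, read at 350 nm and 25 °C. If it starts slowly, I'll wait and leave the pH alone. What is known about solubility is only qualitative, so I'll measure the supernatant after a spin and make sure grids lacking GTP also lack filaments.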